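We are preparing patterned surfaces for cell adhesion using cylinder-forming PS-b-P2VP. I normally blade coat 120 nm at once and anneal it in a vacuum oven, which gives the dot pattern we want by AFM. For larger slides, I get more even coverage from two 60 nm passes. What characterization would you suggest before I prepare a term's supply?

Treat the two-pass slide as a new structure. If the first coat survives, each layer may form domains before the boundary disappears, selecting an orientation that further baking does not erase. Your dots could become stripes at the same total thickness. That mechanism is inferred for PS-b-PMMA on neutral substrates, so your polymer needs its own test.

1. Measure thickness after each pass. Roughly additive values suggest that the bottom coat remains.
2. Anneal and image a single 60 nm coat, and base your prediction on it. If its cylinders stand up, the two layers may align and fuse upright. If they lie flat, do not count on the extra thickness to restore dots.
3. Heat double coats alongside 120 nm single coats. Quench pairs below the glass transition at about 5, 60, 300 and 1200 seconds, and after your full bake. Lasting differences suggest trapping.
4. Examine cross-sections, since AFM cannot show how the layers joined. Judge by cylinder direction, because even a seamless film may have been affected.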